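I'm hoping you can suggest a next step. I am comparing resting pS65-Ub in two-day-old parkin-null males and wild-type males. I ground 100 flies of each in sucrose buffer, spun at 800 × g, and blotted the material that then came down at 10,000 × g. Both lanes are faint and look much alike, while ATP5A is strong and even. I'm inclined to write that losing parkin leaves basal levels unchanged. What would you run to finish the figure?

Hold that conclusion until you have blotted whole flies lysed directly in detergent. In these mutants, pS65-Ub lies chiefly on distended, disrupted muscle mitochondria, and your preparation can lose most of the excess. They may sink at 800 × g or break into fragments that remain suspended at 10,000 × g, though neither is confirmed. They are also poor in ATP5A, so your even bands cannot vouch for them.

The change that matters is dissolving membranes before discarding anything.

1. Collect 2–3-day-old males of both genotypes, since age raises the signal. Add Pink1 nulls to reveal nonspecific bands, and wild types fed 5 mM paraquat for three days as a positive control.
2. Make RIPA from 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Add protease and phosphatase inhibitors, and work cold.
3. Drop 5–20 flies into 180 µL with 1.4 mm ceramic beads.
4. Give three 10-second bursts in a bead mill, chilling between them, then rest the tubes on ice for 10 minutes.
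5. Centrifuge for 5 minutes at 21,000 × g and transfer 90 µL of supernatant.
6. Centrifuge this for 10 minutes at the same speed and take 50 µL.
7. Run 30 µg in LDS sample buffer, transfer, stain for total protein and probe for pS65-Ub. Divide each lane's signal by its stain.

Expect a strong mutant signal and almost nothing in young wild types, whose trace amounts are below the reach of this blot. Count only signal that is missing from the Pink1 nulls or removed by USP2 digestion.

If the figure must include fractions, repeat your original preparation for both genotypes and save every pellet and supernatant. Blot them next to total lysate, and rely on an enriched fraction only if it retains the difference you see there.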